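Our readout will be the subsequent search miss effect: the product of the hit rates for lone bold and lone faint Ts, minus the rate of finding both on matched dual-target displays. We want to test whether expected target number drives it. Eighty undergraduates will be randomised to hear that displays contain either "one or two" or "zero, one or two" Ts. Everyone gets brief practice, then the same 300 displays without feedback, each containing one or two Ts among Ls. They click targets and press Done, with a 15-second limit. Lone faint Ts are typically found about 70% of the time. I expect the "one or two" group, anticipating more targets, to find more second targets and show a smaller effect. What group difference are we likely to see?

The proposal predicts that students told "one or two" will search longer after finding a target, find both more often and so show a smaller effect. That requires the instructions to create different expectations once the first T has been found. At that point, however, zero has been ruled out, and both groups face the same alternatives. If students treat the stated options as equally likely, each group puts the chance of a second target at one half. The wording might alter general effort, but it gives no direct reason for second-target search to differ.

The instructions do differ while nothing has been found. A student told "one or two" knows that a T must be present and should keep looking, whereas a student allowed zero can reasonably press Done. This matters mainly on lone faint displays, where 70% accuracy leaves room for improvement. On dual displays, the bold T will usually be found early and remove the distinction.

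Experience might seem likely to erase this difference, since no display is empty. Without feedback, though, a missed lone T looks like an empty display and sustains the belief. The time limit could shrink the difference if most misses are timeouts, but would not reverse it.

The lone faint rate feeds directly into the score. For illustration, take a bold hit rate of 95% and a both-found rate of 55% in each group. A lone faint rate of 70% gives an effect of 11.5 points, while extra persistence raising it to 80% gives 21 points, with no change in finding second targets. Randomisation cannot remove this, because the instruction itself moves the baseline.

I would therefore expect a larger measured effect in the "one or two" group, of uncertain size, with similar second-target detection. That would not show that expecting another target governs subsequent misses. I recommend replacing the instructions with "always one or two, usually one" and "always one or two, usually two", so that both guarantee a first target and differ in the odds of a second.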